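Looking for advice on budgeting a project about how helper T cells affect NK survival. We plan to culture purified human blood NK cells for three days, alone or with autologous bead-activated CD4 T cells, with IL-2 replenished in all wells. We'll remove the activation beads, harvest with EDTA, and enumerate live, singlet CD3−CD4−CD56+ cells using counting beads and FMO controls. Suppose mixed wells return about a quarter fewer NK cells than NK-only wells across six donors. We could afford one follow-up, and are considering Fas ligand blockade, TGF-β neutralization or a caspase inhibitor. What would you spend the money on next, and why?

Does a quarter fewer gated cells mean a quarter died? All three follow-ups assume the cells are really gone, so I want to test that first. Could the T cells be consuming the IL-2? Replenishment makes that less likely. Could they simply dilute the NK fraction? Counting beads give absolute numbers, so no. Could NK cells be stuck to T cells? Bead removal and EDTA should reduce that, though a few pairs may persist.

What about the gate itself? It requires NK cells to stay CD4 negative. That is reasonable in fresh blood, but activated human NK cells can express CD4. They can also pick up membrane proteins from cells they touch. Here they spend three days beside activated cells rich in CD4. Either route could push live, single NK cells out of your gate, mainly in the mixed wells.

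Would your controls reveal that? I don't think so. An FMO sets the boundary for negative staining, but these cells would carry real CD4. EDTA would not strip it off. Six donors could reproduce a gating loss just as well as a survival effect.

How sure am I? I see this as a serious risk, though I cannot say it explains the whole deficit. Fortunately, the same files can test it for free. I would recount live CD3 negative, CD56 positive singlets without the CD4 exclusion. I would also plot CD4 against CD3 on all CD56 positive cells, in case some acquired a little CD3.

I would hold off on all three inhibitors until that recount is done. If the gap closes, spend the money on a repeat with NK cells dye-labelled before mixing, to confirm that the CD4 positive cells are surviving NK cells. If it persists, that same experiment with a death marker separates dying from reduced division. That labelled repeat is my choice.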